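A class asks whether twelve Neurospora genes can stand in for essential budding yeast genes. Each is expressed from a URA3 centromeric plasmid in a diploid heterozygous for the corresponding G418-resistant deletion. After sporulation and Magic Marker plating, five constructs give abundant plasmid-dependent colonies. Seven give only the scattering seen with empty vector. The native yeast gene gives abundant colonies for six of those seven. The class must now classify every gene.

**Which of the seven can be labeled as failures?**

None can yet. Plating may lose around a third of genuine complementation, sometimes including rescue by yeast's own gene. Even the six successful native controls cannot show that weak rescue would stand out from background. The estimate rests on little evidence, and findings vary between laboratories, so the class should check it by recording plating and follow-up results side by side.

**What experiment settles the matter?**

Dissect tetrads for all seven, along with native and empty-vector controls, and grow the spores without selection for about a week. Start with twenty tetrads apiece and add more until roughly fifteen spores are G418-sensitive and Ura-positive. A similar number of deletion spores should then have received the plasmid.

**Suppose several tetrads yield two large colonies and one small one. What does that mean?**

It means rescue if the small colonies resist G418, grow without uracil and die on 5-FOA. Four survivors are unnecessary because the plasmid misses some spores. Rescue is partial if consistently weaker than native rescue. Finding no rescued spores supports a negative, but the gene stays unresolved if the native control fails in tetrads or empty-vector deletion spores live.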